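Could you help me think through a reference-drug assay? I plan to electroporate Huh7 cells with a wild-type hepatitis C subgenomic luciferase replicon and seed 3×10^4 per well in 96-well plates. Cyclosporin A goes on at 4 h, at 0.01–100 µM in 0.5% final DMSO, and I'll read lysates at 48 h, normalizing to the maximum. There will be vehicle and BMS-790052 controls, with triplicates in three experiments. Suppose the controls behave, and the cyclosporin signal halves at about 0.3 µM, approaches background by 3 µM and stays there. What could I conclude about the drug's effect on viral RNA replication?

I first want to know what makes the light at 48 h. Electroporated RNA is translated whether or not it replicates, and it dominates the signal at 4 h. But assuming firefly luciferase, both enzyme and input RNA decay with half-lives of roughly a few hours. Another 44 h allows many halvings while replicating RNA accumulates. A low BMS-790052 floor confirms that most of the vehicle signal depends on replication. It also means that crowding, although 3×10^4 cells will bring these wells close to confluence, has left a usable window.

Next I wonder whether dying cells could mimic inhibition. Cyclosporin generally harms Huh7 cells at roughly 10–30 µM and above, which is also where its solubility becomes doubtful. To explain this curve, toxicity would have to occur some thirty to a hundred times lower. It could affect the top doses, but the signal has already gone by then. Direct inhibition of luciferase at 0.3 µM is similarly unlikely, especially after the medium is removed.

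Could the cells soak up the drug? Assuming 100 µl, a well at 0.3 µM holds 30 pmol. The cells occupy roughly 0.1 µl, and with cyclophilin at roughly 10–20 µM they offer only 1–2 pmol of sites, too little to exhaust it. Serum and plastic will lower the free concentration, so the potency belongs to these culture conditions.

I would conclude that cyclosporin A inhibits replication of this HCV replicon dose-dependently, with an EC50 of about 0.3 µM and near-complete suppression by 3 µM. That fits the virus's known dependence on cyclophilin A, although this assay does not itself identify the target. I would fit the curve with vehicle as 100% and BMS-790052 as the floor. Viability measurements would be needed to quote a selectivity index or interpret the highest doses, but the main conclusion stands.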